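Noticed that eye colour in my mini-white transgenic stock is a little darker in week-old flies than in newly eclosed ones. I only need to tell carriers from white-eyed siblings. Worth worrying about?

No, that's normal. Eye pigment continues to build up for several days after eclosion, and this is especially noticeable with mini-white. Their white-eyed siblings stay white, so any yellow, orange or red marks a carrier.

If your insertion is very pale, hold doubtful newly eclosed flies for a day or two and compare them with a white-eyed fly of the same age, keeping the sexes apart if you need virgins.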